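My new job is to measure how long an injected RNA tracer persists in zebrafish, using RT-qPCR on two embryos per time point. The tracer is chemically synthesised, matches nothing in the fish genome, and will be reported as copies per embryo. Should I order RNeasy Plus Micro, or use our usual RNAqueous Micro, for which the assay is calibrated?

I'd be trusting a purification to remove anything that could imitate my target, and incomplete removal makes targets look more plentiful. For an embryo's own genes that would favour RNeasy, whose column leaves only DNA traces detectable with a repeat assay. RNAqueous leaves more, even with its DNase, and redigestion doesn't clear it all.

But imitation needs a DNA copy of the amplified sequence. The genome has none, and chemical synthesis brings no template along. Leftover fish DNA therefore can't make the tracer seem to last longer.

Changing kits would only cost me the calibration. I'll use RNAqueous as usual, with the existing standard curve and uninjected controls.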